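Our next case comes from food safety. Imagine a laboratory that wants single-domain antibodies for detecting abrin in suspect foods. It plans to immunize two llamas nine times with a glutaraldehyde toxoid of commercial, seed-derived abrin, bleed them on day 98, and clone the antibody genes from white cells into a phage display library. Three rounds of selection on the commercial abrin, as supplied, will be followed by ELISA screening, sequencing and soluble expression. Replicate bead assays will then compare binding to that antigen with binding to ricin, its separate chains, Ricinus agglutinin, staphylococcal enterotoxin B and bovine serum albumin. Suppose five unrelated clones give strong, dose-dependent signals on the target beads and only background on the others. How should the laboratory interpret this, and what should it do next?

The main uncertainty lies in the antigen. Abrus seeds contain both abrin and the related Abrus agglutinin, and commercial seed-derived abrin can carry some of the latter. Here the same material serves as immunogen, selection target and proof of specificity, so a contaminant would pass every stage under the name of abrin. Even a few percent could matter, since nine immunizations and three selection rounds amplify binders according to immunogenicity and affinity as well as antigen abundance. Contaminant on the beads would also give strong, dose-dependent signals.

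The controls do not close this gap. Ricinus agglutinin comes from another plant, and an antibody to Abrus agglutinin could easily ignore both it and ricin. Five unrelated sequences show independent binders, but all five could recognize the same impurity.

Glutaraldehyde adds a smaller concern because it modifies lysines and cross-links proteins, potentially hiding native abrin epitopes and shifting the response towards whichever protein survives better. Selection on untreated material should remove toxoid-only binders, but it cannot remove those against native agglutinin. Nonspecific sticking to beads is unlikely given the clean controls.

The result therefore establishes five binders to something in the commercial preparation, and it is quite plausible that some or most prefer Abrus agglutinin. Their identity cannot be settled without another test. The laboratory should compare each clone against independently characterized abrin isoform and Abrus agglutinin reference materials, including competition in solution, and identify the captured protein by mass spectrometry using distinguishing peptides. Confirmed abrin binders can proceed to sandwich pairing and validation in spiked foods. Agglutinin binders could still flag Abrus seed material, but would not measure abrin. If none binds abrin, the library should be reselected on verified abrin with agglutinin counterselection.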